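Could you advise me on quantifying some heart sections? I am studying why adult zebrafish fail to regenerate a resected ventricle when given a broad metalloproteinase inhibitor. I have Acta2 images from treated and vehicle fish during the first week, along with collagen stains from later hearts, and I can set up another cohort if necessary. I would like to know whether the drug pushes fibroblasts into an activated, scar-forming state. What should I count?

Set up that cohort, because you need to identify fibroblasts independently of Acta2. After resection, zebrafish fibroblasts become more numerous and induce postnb and fn1a/b with no detectable rise in acta2. Broad metalloproteinase inhibition does add interstitial Acta2+ cells, but they lack a col1a2 fibroblast reporter. You could therefore credit essentially the whole increase to the wrong cell type, and a later scar would make the error convincing.

1. Use col1a2 or tcf21 reporter fish, remembering that tcf21 also labels epicardium. Co-stain for Acta2 and nuclei. Include an endothelial marker such as fli1a, since endocardium also transcribes col1a2 and endothelial cells vastly outnumber fibroblasts.
2. Collect uninjured hearts, plus drug and vehicle hearts at three and seven days.
3. Check that vascular smooth muscle stains for Acta2, then leave vessel-associated cells out of your counts.
4. Classify about 650 cells per heart as reporter-only, Acta2-only, double-positive or negative.
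5. Estimate the fibroblast share of the signal as double-positive cells divided by all Acta2+ cells scored. Expect almost zero, but go by your own counts. Reporters can miss cells, so verify absent overlap with another fibroblast marker or lineage tracing.
6. Answer your activation question by comparing fibroblast abundance, and postnb and fn1a/b expression within fibroblasts, between groups.

If your existing images show an increase, write "more interstitial Acta2+ cells of undetermined identity". Add that such cells have been found to lack a fibroblast reporter in this model, so they do not demonstrate activation. Avoid "myofibroblast-like" and any claim that they contract or build the scar.

The co-staining evidence covers just one reporter, one nonspecific inhibitor and the first week, so check overlap again at later stages. Fibroblasts may still contribute to scarring without Acta2.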